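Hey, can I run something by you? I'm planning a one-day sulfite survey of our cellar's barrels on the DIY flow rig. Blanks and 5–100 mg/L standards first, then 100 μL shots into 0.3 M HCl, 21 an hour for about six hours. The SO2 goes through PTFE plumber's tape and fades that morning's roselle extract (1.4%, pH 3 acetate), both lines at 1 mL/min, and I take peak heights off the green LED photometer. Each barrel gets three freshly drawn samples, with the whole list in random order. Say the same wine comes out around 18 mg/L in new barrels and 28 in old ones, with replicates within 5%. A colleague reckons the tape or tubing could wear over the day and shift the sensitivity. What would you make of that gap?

Let's draw the day as a line with about 126 injections along it, and suppose your colleague is right. The tape could foul or partly wet, the pump tubing could relax, and the roselle could fade a little. To turn 28 into 18, we would need a sensitivity change of about 36%, with the new barrels bunched at the insensitive end. Your random order scatters both barrel types along the line, so drift mostly becomes scatter. Each barrel's three samples are scattered too, and they agree within 5%, which a drift that large would not allow.

Next we ask whether something from new oak could fool the color reaction. Tannins and wine pigments aren't volatile, so they stay on the donor side of the tape. Carbon dioxide crosses but barely ionizes at pH 3, so it does little to the dye. Ethanol can shift the response somewhat against aqueous standards, but with the same wine in both groups, that effect is shared and won't open a 10 mg/L gap.

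What are we measuring, then? Brief contact with acid, without prior alkaline hydrolysis, gives us essentially free SO2, perhaps with some released from weak complexes. A lower reading can therefore reflect either oxidation or more binding. The direction makes sense, since new barrels generally bring more oxygen and fresh wood extractives into the wine.

We should read the gap as real: the wine in new barrels holds about 10 mg/L less free SO2, roughly a third less than in the old ones. Run the survey as planned. Plotting each reading's deviation from its barrel mean against injection time will show your colleague how much drift there was, and we can judge top-ups for the new barrels against your target for that wine's pH.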